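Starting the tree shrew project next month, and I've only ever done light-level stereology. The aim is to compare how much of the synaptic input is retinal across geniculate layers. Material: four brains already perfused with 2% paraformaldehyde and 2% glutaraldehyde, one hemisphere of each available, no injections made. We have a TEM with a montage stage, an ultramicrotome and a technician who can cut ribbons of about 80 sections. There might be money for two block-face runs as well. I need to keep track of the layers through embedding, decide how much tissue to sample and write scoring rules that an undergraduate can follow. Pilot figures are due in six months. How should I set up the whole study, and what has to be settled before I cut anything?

I would use TEM disectors on flat-embedded vibratome sections, which builds directly on your stereology. Putative retinal terminals are recognisable without injections. Before cutting, settle the endpoint (I suggest retinal synapses as a fraction of all synapses per layer), the sectioning plane and whether you need GABA immunogold, which requires nickel or gold grids.

1. In month one, cut one hemisphere at 50 to 70 µm in a plane showing all six layers. Take three levels systematically with a random start, and Nissl-stain their neighbours. Reserve wet sections for block-face work, which needs different staining.

2. Photograph each section before osmium, after flat embedding and after trimming. Cut asymmetric strips spanning the layers, and confirm boundaries in toluidine blue semithins using vessels as landmarks. Keep interlaminar zones separate.

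3. In month two, pilot ribbons of 15 to 20 sections at 70 nm on coated slot grids, imaging at about 2 nm per pixel. Count on central pairs and use the rest for identification, since many short series sample better than one long one.

4. Write an illustrated scoring key. A synapse needs a cleft, membrane specialisation and clustered vesicles. A putative retinal terminal has round vesicles and pale mitochondria, with large size as supporting evidence. If it also receives a synapse or arises from a dendrite, score it as an interneuron dendritic terminal (F2), since these can be equally large with pale mitochondria in mouse. That resemblance varies and may not hold in tree shrew TEM, so check pilot candidates with GABA immunogold or a few 80-section ribbons, as short series can miss incoming synapses. Follow profiles lacking mitochondria through the series, and allow an uncertain category. Require about 90% agreement on 100 reference examples, code the images and double-score 10%.

5. In months three to five, aim for about 200 disector counts per layer per animal across at least ten sites. At a 20% retinal share, that gives a standard error of about three percentage points before clustering. This totals 4,800 synapses, so if the pilot runs slowly, complete two animals for the deadline.

6. In month six, plot each animal separately and compare layers within animals. Your sample size is four, so expect to resolve only substantial differences.

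Save the block-face money until the TEM identifies two layers worth comparing in three dimensions.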